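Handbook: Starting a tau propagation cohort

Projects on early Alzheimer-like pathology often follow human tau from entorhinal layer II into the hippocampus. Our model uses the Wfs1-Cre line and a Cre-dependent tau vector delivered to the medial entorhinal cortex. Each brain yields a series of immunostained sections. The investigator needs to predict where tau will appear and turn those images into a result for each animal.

1. Set the depth before stating a prediction. The familiar Wfs1 projection to CA1 suggests that the dentate will be spared, but this holds only dorsally. At AP −4.85 and ML +3.45 mm from bregma, choose DV −3.3 mm for early Alzheimer-like spread to CA1 and the subiculum. DV −3.7 mm yields dentate tau with weaker CA1 labeling, which does not mean that Cre specificity has failed.

2. Deliver 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml, and wait four weeks. The predictions assume these conditions, so recalibrate for other ages, volumes or serotypes. Pan-neuronal promoters label both pathways even dorsally.

3. Before committing the cohort, test both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and look for terminals in CA1 stratum lacunosum and the dentate molecular layer. This check matters because the sparse evidence supports only the direction of the shift.

4. Map every injection's center and ventral extent, and assign placement without seeing the hippocampus, so that the outcome cannot sway you. Keep dorsal and ventral groups apart, since averaging them obscures both patterns.

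5. Measure CA1 and the dentate in serial sagittal sections from about 0.9 to 3.2 mm lateral. Count somata whose human tau signal reaches at least twice that of negative neurons in the same image, and divide by subfield area. Counting only CA1 would make redirected spread look like poor spread.

6. Calculate CA1 density minus dentate density to summarize each animal's destination. Expect positive values dorsally. Negative values ventrally are a more tentative prediction.

7. Confirm that tau remains largely entorhinal at one week, and probe for transgene RNA by in situ hybridization, because CA1 also expresses Wfs1. After dorsal injections, expect direct expression to account for roughly one in twenty tau-positive CA1 cells. Dentate neurons lack Wfs1, so somatic tau there supports transfer.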